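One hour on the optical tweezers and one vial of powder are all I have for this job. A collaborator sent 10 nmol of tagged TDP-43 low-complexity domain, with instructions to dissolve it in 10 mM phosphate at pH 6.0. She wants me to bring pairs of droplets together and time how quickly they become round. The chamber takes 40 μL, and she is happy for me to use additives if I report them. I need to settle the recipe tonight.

Putting everything into one chamber volume would give 250 μM, which is tempting because I want big droplets. Yet that much of this sticky protein is likely to give submicron beads that will not merge even when held together. The tube might even look fairly clear, fooling me into thinking I was short of material.

With a single attempt, I should aim for 40 μM, so 10 nmol goes into 250 μL. I will verify the pH, since the powder may be acidic, and load promptly, hoping for droplets a few microns wide. The useful range is narrow and only loosely established, and her tag could shift it. I will therefore spend the first minutes checking that contacts really end in mergers.

If I find only small, sticky beads, I will dilute some spare sample twofold in the same phosphate and give it several minutes. My other fallback is yeast RNA at 20 ng/μL, which can restore fusion at around 100 μM protein. I would have to check its effect at my concentration by microscopy and report those timings separately.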